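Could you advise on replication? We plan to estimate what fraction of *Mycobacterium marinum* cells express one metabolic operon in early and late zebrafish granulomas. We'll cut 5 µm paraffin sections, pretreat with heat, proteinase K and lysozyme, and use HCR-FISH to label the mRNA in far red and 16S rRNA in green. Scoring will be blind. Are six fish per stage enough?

Before counting fish, consider that your probes must get inside a thick-walled cell. Whatever a reagent cannot reach gets scored as absent, and replication only makes that error more precise. Botanists meet this when a known active hormone, sprayed on sterile plants, fails to restore fertility, possibly because it never enters the closed buds.

Your closed bud is the capsule and waxy mycolic acid layer, which your pretreatment largely spares. A little probe can reveal abundant rRNA while missing scarce mRNA, so your fraction could read low. If the envelope changes as granulomas age, you might mistake that for regulation. This is a suspicion, since results with *M. tuberculosis* are mixed between labs and transfer to your species is untested.

Run a pilot that opens the envelope from the outside in, with RNase inhibitor present. Use amylase and pullulanase, then SDS, proteinase K, achromopeptidase and brief acid. Follow with two mycolate esterases, TDM hydrolase (1 mg/mL) and lysin B (1.5 mg/mL), for two hours at 37°C. Give an hour of lysozyme, and heat last. Compare this with your method on adjacent sections, probing an mRNA known to be expressed. If more bacilli turn positive, adopt it, and calculate fish numbers from the variation you then see.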